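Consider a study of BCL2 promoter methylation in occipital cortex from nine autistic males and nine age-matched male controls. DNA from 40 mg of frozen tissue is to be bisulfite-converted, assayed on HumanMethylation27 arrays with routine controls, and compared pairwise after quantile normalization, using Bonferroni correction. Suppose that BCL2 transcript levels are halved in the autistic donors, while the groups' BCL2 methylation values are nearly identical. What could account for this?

Let's put the two measurements side by side. Transcript abundance reflects synthesis, decay and which cells are present, while the array reports methylation at selected CpGs. BCL2 has a CpG island promoter, and such islands usually stay largely unmethylated in normal tissue whether expression is high or low.

Could we be missing methylation between the probes? To halve expression through conventional island silencing, we would need dense methylation on roughly half the previously active copies. That kind of change extends across neighbouring CpGs, so even a few island probes should register it. A change confined to one unmeasured binding site remains possible, but it is a less likely explanation. Distant enhancers lie outside what we have tested.

Could the analysis have hidden a difference? Bonferroni correction can make a real difference nonsignificant, but here the values themselves are nearly identical. Quantile normalization is also unlikely to erase a large change at one locus.

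So we have no contradiction, and the likeliest reading is that BCL2 is lower for reasons other than promoter methylation. We could have reduced drive from transcription factors such as CREB, repressive histone changes, or faster transcript decay through microRNAs or RNA-binding proteins. We could also have fewer cells that express BCL2 strongly, which would lower the RNA while leaving an island that is unmethylated in every cell type unchanged. We should report reduced expression without a methylation difference at the assayed sites, then use cell-type markers and unspliced BCL2 RNA to begin separating composition, transcription and decay.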